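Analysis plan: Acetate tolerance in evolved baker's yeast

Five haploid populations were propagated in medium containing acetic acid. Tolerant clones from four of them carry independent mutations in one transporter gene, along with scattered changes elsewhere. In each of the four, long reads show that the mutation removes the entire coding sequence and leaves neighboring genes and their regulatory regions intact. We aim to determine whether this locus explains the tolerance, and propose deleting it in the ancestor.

A deletion can misrepresent evolved start losses, early stops or frameshifts, because the remaining sequence may still yield an active product. Those alleles need exact reconstruction. Our clones retain no coding sequence, so deleting the gene reproduces the loss that was selected.

We will make the deletion as proposed, verify it, and give the ancestral control the same marker. We will spot tenfold dilutions of both beside the evolved clones on the original acetic acid medium and unstressed medium. If the deletion matches those clones, we will conclude that losing the gene is sufficient.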